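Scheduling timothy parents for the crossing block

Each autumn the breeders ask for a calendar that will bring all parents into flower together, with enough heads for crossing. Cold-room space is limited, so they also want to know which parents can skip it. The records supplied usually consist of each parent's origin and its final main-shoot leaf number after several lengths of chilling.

1. Mark parents with flat leaf counts as undetermined. Timothy can need cold without changing its count, so exempting them could leave you with nothing to cross. Origin is only a rough guide.
2. Chill vegetative plants, including northern and southern checks, for 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days. End all treatments together so that dates are comparable.
3. Grow them at 15–20 °C under 16 h days. A 20 h screen can pass northern parents that would stay vegetative at 16 h.
4. Note heading dates and non-heading plants for about 100 days. Exempt only parents that head equally fast and fully unchilled, and record the daylength with the exemption.
5. Count generative, elongating and vegetative tillers, dissecting unclear apices, because a stem does not guarantee a head.
6. Allot the chilling duration beyond which heading date and the separate main and side tiller generative percentages stop improving. Side tillers need longer.
7. Count back from the target heading date by that duration plus days to heading. Confirm under the crossing house's own daylength, since timing varies between runs.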